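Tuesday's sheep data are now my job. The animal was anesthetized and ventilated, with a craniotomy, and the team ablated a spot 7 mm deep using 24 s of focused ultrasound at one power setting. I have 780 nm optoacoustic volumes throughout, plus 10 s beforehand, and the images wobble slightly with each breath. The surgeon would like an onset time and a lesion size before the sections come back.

At this wavelength, brain can lose signal as it coagulates, even while heating continues, probably because extra scattering shuts light out. Thresholding the final gain might therefore select the warm margin and miss the dead center. What I'm hunting for is a rise that reverses before switch-off.

First I need each voxel's percentage change from its baseline median, without those that sink straight away. Next come averages over nested 0.5 mm ellipsoidal layers, elongated along the beam by the focal aspect ratio h. The central layer's reversal is my tentative onset.

Breathing could spoil exponential heating fits, so I'll use slopes instead. Any layer that rises clear of noise and then drops faster than 5% per second during sonication gets marked. I'll quote (4/3)πhr³ at the inner and outer lateral radii of the farthest marked layer, noting that nearby vessels could distort the shape.

That slope cutoff has very little evidence behind it, and other groups' findings are mixed. I'll check that distant cortex stays level and treat everything as provisional until I've compared the boundary with the sections.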